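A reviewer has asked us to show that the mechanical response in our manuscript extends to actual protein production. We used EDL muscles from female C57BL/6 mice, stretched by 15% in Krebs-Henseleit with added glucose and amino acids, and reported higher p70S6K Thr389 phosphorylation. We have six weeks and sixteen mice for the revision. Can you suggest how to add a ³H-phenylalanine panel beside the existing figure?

Replace the bath solution with high-glucose DMEM before you use any of those mice. Your original conditions are fine for demonstrating signaling, but they can hide a stretch effect on synthesis even when Thr389 responds well. Simply adding tracer could hand the reviewer a misleading negative.

Set each muscle to optimal length, near 13.5 mN passive tension, in 37 °C DMEM bubbled with 95% O₂/5% CO₂. Follow a 30-minute preincubation with 90 minutes of intermittent stretch or rest, changing medium at 30-minute intervals. The last interval should contain 2.7 mM phenylalanine overall and 10 µCi/mL tracer. Count the thoroughly washed, acid-precipitated protein and an aliquot of medium. Synthesis equals cpm per mg protein divided by the product of medium cpm per nmol phenylalanine and 0.5 hours.

Commit a few animals first to confirming higher incorporation and estimating how many more you need, as this medium dependence has not been widely tested. Reserve others for repeating Thr389 in DMEM. Your old blot cannot serve as the signaling control for a panel obtained in another medium.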